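Bones can light up on a PET scan of a mouse given zirconium-labelled cells, even where few cells have gone. Dying cells shed the radioactive metal, which circulates and lodges in the skeleton. My note from this reading is that a detector follows the tag, whether or not its owner comes along.

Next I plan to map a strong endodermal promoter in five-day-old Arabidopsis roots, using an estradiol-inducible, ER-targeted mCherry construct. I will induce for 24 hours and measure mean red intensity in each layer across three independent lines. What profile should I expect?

I too would be locating a source by its durable tag, and any tag that gets loose enlarges the apparent territory. The endodermis corresponds to the injected cells, plasmodesmata to the circulation, and adjoining layers to bone. I should expect a bright layer with fading shoulders, which I could mistake for weak promoter activity.

No cell has to die in my case. ER-targeted mCherry constructs can also yield free mCherry that moves between cells, and all three lines would share the fault. So I will take thin confocal sections through the dim cells' nuclei, with exposure set for those cells. A red network around a dark nucleus will count as expression. Red filling the nucleus and cytoplasm will go down as probably imported protein.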